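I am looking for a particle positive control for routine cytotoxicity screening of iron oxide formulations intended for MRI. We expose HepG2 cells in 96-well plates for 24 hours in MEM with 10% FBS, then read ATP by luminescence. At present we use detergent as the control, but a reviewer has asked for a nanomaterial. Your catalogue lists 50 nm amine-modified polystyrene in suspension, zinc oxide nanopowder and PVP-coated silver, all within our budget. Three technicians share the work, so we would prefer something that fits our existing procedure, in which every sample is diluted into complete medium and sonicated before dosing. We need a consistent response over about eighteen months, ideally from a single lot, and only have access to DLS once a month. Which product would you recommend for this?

I would choose the 50 nm amine-modified polystyrene. It is a widely used positive control for nanoparticle cytotoxicity, and a ready-made suspension avoids differences in how three people weigh and disperse powder. Zinc oxide acts largely through dissolved zinc, while silver oxidises and releases ions during storage, so its potency can drift.

Write one exception into your procedure: vortex this control into medium just before dosing, with a fixed delay. Sonication in serum-containing medium can aggregate aminated beads and change the delivered dose. Your sonicator may not do this, so if you want a single procedure, first compare vortexed and sonicated aliquots by DLS.

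Start with a twofold series from about 3 to 200 µg/mL in your complete medium, since serum reduces the toxicity of cationic beads. Then run one concentration near the EC50 and one giving near-complete killing on each plate, keeping detergent as the assay control.

Buy a single lot, confirming that its expiry covers eighteen months and whether it contains preservative or surfactant that needs a vehicle control. Store sterile aliquots at 4 °C and never freeze them. Have each technician run a full curve initially, then chart the response and use your monthly DLS slot to check both stock and freshly prepared dilution. Reserve one FBS lot too, as a serum change can shift the EC50.

Finally, test the beads and your iron oxides with a known amount of ATP in cell-free wells. Iron oxide absorbs light and can lower luminescence, mimicking toxicity.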